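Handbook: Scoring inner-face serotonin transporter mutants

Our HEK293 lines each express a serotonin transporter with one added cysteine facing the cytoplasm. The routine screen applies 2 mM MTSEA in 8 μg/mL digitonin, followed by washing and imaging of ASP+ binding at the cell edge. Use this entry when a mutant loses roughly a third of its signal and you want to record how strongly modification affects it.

1. Withhold the score. Even millimolar MTSEA, though nominally permeant, may leave many transporters unmodified in poorly permeabilized cells.
2. Repeat the MTSEA treatment as a concentration series at digitonin doses from zero past 25 μg/mL. Deepening inhibition reveals limited access.
3. Normalize to MTSEA-free wells at each dose, because detergent itself changes the signal.
4. Score at the lowest dose giving maximal inhibition, after confirming that membrane binding survives there.
5. Consider a partial effect real only when neither extra detergent nor extra reagent increases it.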